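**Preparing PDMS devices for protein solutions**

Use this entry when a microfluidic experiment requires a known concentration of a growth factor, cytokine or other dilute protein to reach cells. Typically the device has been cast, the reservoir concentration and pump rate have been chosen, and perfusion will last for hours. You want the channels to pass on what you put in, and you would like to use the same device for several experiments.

Apply the MPC copolymer Lipidure-CM5206 from chloroform-rich solvent. Do not substitute pure ethanol to avoid swelling, because the resulting walls can take up nearly as much protein as uncoated PDMS.

1. **Complete plasma bonding first.** The layers need clean surfaces to seal.
2. **Make 0.5 wt% polymer in 1:9 (v/v) absolute ethanol/chloroform in the fume hood.** Multiply solvent mass by 0.005/0.995 to obtain polymer mass. For 2 mL ethanol and 18 mL chloroform (28.4 g), weigh about 143 mg. This step matters most, as swelling probably admits chains that become trapped on drying.
3. **Set the exposure on a sacrificial device.** Begin with brief contact, since excessive swelling can deform channels or separate layers.
4. **Introduce and withdraw the solution using glass and PTFE.** Chloroform attacks acrylic and polystyrene. Avoid areas where cells must adhere, because the coating discourages attachment.
5. **Dry until the original size returns and successive weighings agree.** Remaining solvent is toxic to cells. A night of venting followed by vacuum is a sensible but unvalidated starting schedule.
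6. **Sterilise and rinse with buffer.** This readies the device for medium.
7. **Test alongside untreated and ethanol-coated copies.** Appearance cannot confirm blocking. Perfuse medium with about 0.2 mg/mL FITC-BSA for three hours, using 5 µL/min for a 1 mm × 200 µm channel. Flush with water and take confocal images without changing settings.
8. **Compute (coated − background)/(untreated − background).** This gives the fraction of adsorption remaining. Expect a clear drop only with the chloroform mixture.
9. **Retest after cleaning.** Blocking can endure several rounds of fixation, ethanol washing and heat sterilisation, but routines differ.
10. **Assay your own protein at the outlet, at its working dose.** The recipe rests on limited albumin evidence, and the solvent ratio may not be optimal. Collagen in culture areas can also still capture growth factors.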